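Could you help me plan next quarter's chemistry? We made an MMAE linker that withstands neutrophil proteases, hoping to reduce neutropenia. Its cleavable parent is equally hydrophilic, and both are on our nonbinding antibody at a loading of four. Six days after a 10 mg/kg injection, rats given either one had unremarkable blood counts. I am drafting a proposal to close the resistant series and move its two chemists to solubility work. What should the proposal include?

It should make closure conditional on a month-long rat comparison. Your day 6 counts probably say that both linkers are hydrophilic enough to avoid acute injury from nonspecific uptake. The harm your new series was built to prevent seems to develop over successive doses, so it has had little chance to show a benefit.

Request enough of each conjugate for four intravenous doses of 10 mg/kg, a week apart, starting on day 1. Include a vehicle arm and allow five or six animals per arm. Resist substituting one larger dose, which could simply add nonspecific toxicity.

Collect neutrophil and reticulocyte counts before the second and fourth injections and on day 29, when you should also have sternum and femur graded for cellularity. Check that antibody exposure is comparable. Extra free MMAE from the parent would be an expected result of cleavage.

Write the decision rule now: retain the series if the parent suppresses counts more on days 22 to 29 and histology agrees. Acknowledge that the delayed mechanism is still tentative. If no gap develops, you will have much better grounds for moving the chemists.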